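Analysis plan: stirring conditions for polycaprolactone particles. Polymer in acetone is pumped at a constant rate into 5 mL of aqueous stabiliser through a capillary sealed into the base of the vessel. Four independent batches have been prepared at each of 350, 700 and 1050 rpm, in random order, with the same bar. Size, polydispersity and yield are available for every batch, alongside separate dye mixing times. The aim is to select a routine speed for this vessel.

Stirrer speed will be analysed as the only experimental factor. Feed height would need to be crossed with speed if the polymer arrived as drops from above, since a short fall can rival a doubling of speed in a briskly stirred vessel yet do little in a weakly stirred one. Here the feed enters through the base, directly into liquid, so there is no fall to account for.

For each outcome, we will plot individual values against speed and report the mean and standard deviation at each setting. The batch will be the unit of replication, with repeat instrument readings averaged first. We will compare speeds by one-way analysis of variance and give Tukey 95% intervals for pairwise differences. Mixing times will be log-transformed if their spread grows with their mean. Differences that are small relative to replicate scatter will be reported as unresolved.

Among the speeds giving acceptable size and polydispersity, we will choose the one with the best yield, preferring the slower setting where yields cannot be distinguished. A fresh batch will be made to check that choice.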